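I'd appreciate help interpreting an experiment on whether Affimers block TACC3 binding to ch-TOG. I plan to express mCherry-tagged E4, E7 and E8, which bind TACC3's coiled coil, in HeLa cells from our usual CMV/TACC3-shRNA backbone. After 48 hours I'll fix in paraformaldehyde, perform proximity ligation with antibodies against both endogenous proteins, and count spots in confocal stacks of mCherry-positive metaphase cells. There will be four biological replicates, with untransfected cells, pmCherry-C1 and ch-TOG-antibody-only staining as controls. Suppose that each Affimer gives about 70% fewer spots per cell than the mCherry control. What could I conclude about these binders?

If this result proved misleading despite clean controls, I'd look first at how much protein was available to detect. Proximity ligation spots fall when either partner is lost, and none of your controls measures abundance. An Affimer might destabilise its target, although simple binding would not usually remove most of it.

Your vector supplies a much likelier route. As described, the backbone carries a TACC3 shRNA, so every Affimer-expressing cell also receives a knockdown of the endogenous protein you are staining. Untransfected cells and pmCherry-C1 cells do not, and the single-antibody control only measures background. Selecting mCherry-positive cells selects for the hairpin, and 48 hours is ample for substantial depletion. A loss of roughly 70% is well within its reach, and would explain why three different binders perform alike.

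The Affimers could also mask the TACC3 antibody's epitope. That matters mainly if the antibody recognises the coiled coil near their binding sites, so check its immunogen.

You could not conclude that these binders block the interaction, because TACC3 knockdown alone would probably give this result with an inert insert. Unless the hairpin cassette has been removed, reclone E4, E7 and E8 into a vector without it, and compare them with mCherry and a non-binding Affimer in that same vector. Measure TACC3 and ch-TOG staining in mCherry-positive metaphase cells. Fewer spots with both proteins unchanged would then support disruption. Running mCherry alone in the present backbone would quickly show how much of the drop the hairpin explains.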